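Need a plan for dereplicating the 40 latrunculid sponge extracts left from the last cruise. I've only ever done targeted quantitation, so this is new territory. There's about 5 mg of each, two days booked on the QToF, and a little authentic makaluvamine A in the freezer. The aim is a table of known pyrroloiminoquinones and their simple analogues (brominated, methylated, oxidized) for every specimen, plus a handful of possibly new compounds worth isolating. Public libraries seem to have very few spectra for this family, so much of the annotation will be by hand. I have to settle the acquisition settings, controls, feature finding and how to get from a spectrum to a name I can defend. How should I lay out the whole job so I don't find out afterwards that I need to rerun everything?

Use the first morning as a pilot, run all forty once, and reserve day two for targeted MS/MS. Dissolve the extracts in methanol, dilute aliquots to about 0.1 mg/mL in weak solvent with an internal standard, and freeze the rest. Prepare a pooled QC, solvent blanks and an extraction blank.

Start with C18, water and acetonitrile with 0.1% formic acid, and 2 to 50% organic over 12 minutes before washing. Acquire positive-mode, data-dependent spectra over m/z 50 to 1200, with five precursors per cycle, narrow isolation and brief dynamic exclusion. Test 20, 40 and 60 eV on the pool and makaluvamine A, since these fused rings can resist fragmentation. If retention is poor, try a pentafluorophenyl column.

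Process the pilot before continuing, checking for unsaturated peaks, ten points across each, errors below 5 ppm and informative fragments. Then randomize the samples, with a QC and blank every eight and the standard at both ends.

Find features in MZmine, grouping isotopes, adducts and in-source fragments, and drop those below five times the blank. Run feature-based networking in GNPS. Match against a literature list of formulas and fragments prepared beforehand, including shifts for bromination (77.9105), methylation (14.0157), oxygenation (15.9949) and dehydrogenation (2.0157). Watch for formulas published as cations or salts, or you will add a proton twice.

For each name, record mass error, isotope fit and diagnostic fragments. Only makaluvamine A can be confirmed, by retention and MS/MS. Call literature spectral matches probable, and label the rest as analogues or unresolved isomers.

Don't assign methylation from CH₃ or CH₄ loss alone. Near 40 eV, even methyl-free pyrroloiminoquinones can lose both, apparently by core rearrangement. For a putative N-methyl analogue, require a reference spectrum match, or an extra CH₂ in both the precursor and core fragments relative to the unmethylated parent, allowing for O-methyl, S-methyl or side-chain alternatives. Instruments may differ, so if you can get methyl-free makaluvamine I, check in the pilot that this rule separates it from A.

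For isolation, favour abundant, well-resolved network members with no match in MarinLit, from specimens with tissue remaining, because 5 mg will rarely yield enough for NMR. If possible, move day two back a week so you know which gaps to fill.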